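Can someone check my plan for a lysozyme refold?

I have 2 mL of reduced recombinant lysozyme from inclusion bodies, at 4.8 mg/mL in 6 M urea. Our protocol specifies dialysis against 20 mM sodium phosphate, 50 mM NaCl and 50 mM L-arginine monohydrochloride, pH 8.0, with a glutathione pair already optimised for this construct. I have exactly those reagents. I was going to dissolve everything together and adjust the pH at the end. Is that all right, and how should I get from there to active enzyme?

Go ahead and dissolve everything together, then adjust to pH 8.0.

Order becomes an issue with arginine free base, which drives dilute phosphate to around pH 10–10.5. Some of the protection against aggregation can come from that rise, so neutralising it may lose the benefit. Both your protocol and your bottle say monohydrochloride. That salt does not produce the rise, so your adjustment takes nothing away.

1. Dissolve the phosphate, NaCl and 10.53 g/L arginine monohydrochloride in about 90% of the final volume, and chill. Add the prescribed glutathione just before use, set the pH at the dialysis temperature and make up to volume. You may need a little NaOH.

2. Use this buffer to prepare fresh 2 M and 1 M urea. Also prepare a urea-free portion containing 0.2 M arginine monohydrochloride. Check that all three are at pH 8.0.

3. Stir your protein on ice and drip in 2 mL of the 2 M urea, then 4 mL of the 1 M, then another 8 mL of the 1 M. This brings the urea through 4 and 2.5 to 1.75 M.

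4. Slowly add 8 mL of the urea-free portion. You now have 24 mL at 0.4 mg/mL, which is dilute enough to help limit aggregation.

5. Dialyse in the cold for about 16 hours. Replace the bath and continue for another 6–12 hours.

6. Read the turbidity at 340 nm, centrifuge, and measure protein and lytic activity in the supernatant. Judge success by total activity, since a clear solution can contain misfolded enzyme. Look for disulfide-linked oligomers on a non-reducing gel.

7. When folding has finished, move a small sample into your storage buffer. Exchange the remainder once you know that the sample stays soluble and active.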